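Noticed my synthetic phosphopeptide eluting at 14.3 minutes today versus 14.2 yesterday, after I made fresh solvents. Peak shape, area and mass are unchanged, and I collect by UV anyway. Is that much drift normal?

Yes, that's normal. A shift of 0.1 minute is six seconds, or about 0.7% of your retention time, and shifts of 0.1 to 0.2 minute are routine with fresh solvents. Peptides are sensitive to small differences in acetonitrile content, acid concentration and column temperature. With the same peak shape, area and mass, you can carry on collecting by UV.

It would only deserve a closer look if the peak kept moving in one direction over successive runs, jumped by half a minute or so with the same bottles, or began to split or broaden. If you ever switch to timed collection, make up the solvents by weight and use a column oven to keep retention tighter.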